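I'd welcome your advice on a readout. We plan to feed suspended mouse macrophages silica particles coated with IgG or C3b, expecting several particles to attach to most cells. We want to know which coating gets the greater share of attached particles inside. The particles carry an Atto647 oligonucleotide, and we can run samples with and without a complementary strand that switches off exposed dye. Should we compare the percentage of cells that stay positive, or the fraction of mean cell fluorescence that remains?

Having several particles on each cell is what decides this. One internal particle keeps a macrophage positive even if all its others are outside, so percent positive can hide a large difference. Mean fluorescence follows the number of particles.

Human neutrophils suspended without serum leave a larger share of bound C3b beads outside than IgG beads. For mouse macrophages and your silica, treat that as a possibility to test.

Match the two opsonin densities first. As starting conditions, shake ten particles per cell at 37°C for 25 minutes. Put the samples on ice, divide them, and add buffer to one portion and the quencher strand, at 1 µM final, to the other. Fix after ten more minutes on ice and run the cytometer. Make sure free silica particles go dark with quencher, and confirm particle locations in a few samples by confocal microscopy.

Subtract the background of particle-free cells from both means, then divide quenched by unquenched. Rank your coatings by this surviving fraction within each macrophage preparation.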